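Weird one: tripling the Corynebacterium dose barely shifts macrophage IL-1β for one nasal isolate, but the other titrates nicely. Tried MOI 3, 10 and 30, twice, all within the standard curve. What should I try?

My best bet is that the flat isolate has already saturated the response at MOI 3. Run both from MOI 0.1 to 100, plate the inocula, and measure LDH and TNF alongside IL-1β.

If lower doses titrate, simply work in that range. If LDH climbs while TNF falls, cell death is probably capping output, so shorten the exposure. Check the suspension under a microscope too, because corynebacteria often clump, making OD misleading. Disperse clumps and spin the bacteria onto the cells.

If IL-1β stays low throughout with healthy cells, prime with 100 ng/ml LPS for three hours. Restored titration points to weak priming. Otherwise, provided a nigericin control works, compare uptake before calling the isolate a poor inflammasome activator.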